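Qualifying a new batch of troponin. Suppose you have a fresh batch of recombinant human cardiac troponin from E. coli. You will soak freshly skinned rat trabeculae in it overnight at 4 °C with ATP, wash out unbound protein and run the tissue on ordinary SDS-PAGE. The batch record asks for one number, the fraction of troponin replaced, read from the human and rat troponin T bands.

The readout is troponin T identity. Phosphate left on troponin I after exchange matters when an experiment needs an unphosphorylated baseline, but it doesn't change this ratio.

1. Run unexchanged tissue and recombinant troponin alongside your samples, so that you can assign each band.
2. Quantify both troponin T bands within the linear range, since saturation distorts their ratio.
3. Calculate human/(human + rat), because the human band represents incoming protein. Enter that fraction in the batch record.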